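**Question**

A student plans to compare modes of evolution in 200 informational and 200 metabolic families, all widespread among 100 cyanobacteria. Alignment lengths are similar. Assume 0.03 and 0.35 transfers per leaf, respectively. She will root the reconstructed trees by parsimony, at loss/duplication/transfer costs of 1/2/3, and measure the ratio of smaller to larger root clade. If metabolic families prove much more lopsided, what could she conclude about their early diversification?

**Model answer**

The groups differ in a property that affects the accuracy of the measuring method. Whenever that is so, a difference in error can pass for a difference in biology.

Here the property is transfer frequency. Reconciliation should root the informational families reasonably well, but under heavy transfer it places roots too near the tips. It would thus make the metabolic families lopsided even if both groups began with equally balanced splits. She could conclude nothing about early diversification from the contrast.

Lowering the transfer cost to suit the metabolic genes would worsen rooting, possibly because wrong roots become easier to fit. Costs of 1/2/5 outperform 1/2/3 even when transfer is common, but cannot rescue families so far above roughly 0.05 transfers per leaf. She should root both groups by minimal ancestor deviation, which is barely affected by transfer or reconstruction error, check that neither departs much more from a clock, and see whether the contrast survives.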